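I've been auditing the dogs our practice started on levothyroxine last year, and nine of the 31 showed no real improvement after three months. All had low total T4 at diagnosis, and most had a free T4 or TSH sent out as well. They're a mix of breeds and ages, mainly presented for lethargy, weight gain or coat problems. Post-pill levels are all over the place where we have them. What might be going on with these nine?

My best bet is that several were never hypothyroid, with undertreatment explaining most of the rest.

1. Other illness, drugs (steroids, phenobarbital, sulphonamides) or sighthound breeding may have lowered T4. Free T4 can fall too, even by dialysis, so a low result in a dog that was ill at the time doesn't confirm the diagnosis. How often this happens varies between laboratories, so ask yours about sick euthyroid dogs with low total T4. Low free T4 with high TSH is convincing, although about a quarter of hypothyroid dogs have normal TSH.
2. Some may be getting too little. Check refill records, missed tablets and dosing with food. A usual starting dose is 0.02 mg/kg twice daily, given consistently relative to meals.
3. Others may have a second problem, such as allergy, Cushing's, arthritis or overfeeding, that needs its own treatment. Coats can take over three months, but energy should improve within weeks.

To separate these quickly, review the original results and measure T4 and TSH four to six hours after a witnessed dose in all nine. Your existing scatter may partly reflect sampling time.

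If T4 is low or TSH high, correct the administration or raise the dose by about 25%, then recheck in four weeks. If levels are good and the diagnosis was convincing, look for a second disease. If levels are good but the diagnosis was weak, stop treatment for six to eight weeks and repeat free T4 by dialysis with TSH once any other illness is controlled. Scintigraphy after withdrawal can settle most remaining cases.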